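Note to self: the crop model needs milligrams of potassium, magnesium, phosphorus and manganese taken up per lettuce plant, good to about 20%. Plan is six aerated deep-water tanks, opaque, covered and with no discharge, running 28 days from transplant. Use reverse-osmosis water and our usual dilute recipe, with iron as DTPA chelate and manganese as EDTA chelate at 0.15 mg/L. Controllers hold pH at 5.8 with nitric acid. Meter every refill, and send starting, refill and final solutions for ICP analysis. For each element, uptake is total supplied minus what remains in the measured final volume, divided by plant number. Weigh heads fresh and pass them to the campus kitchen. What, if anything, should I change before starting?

The balance counts everything that leaves solution as uptake, so I need to ask where else each element could go. With covered tanks, no discharge and metered refills, water loss is accounted for. Darkness should exclude algae, and nitric acid adds none of the four elements.

Potassium and magnesium salts stay soluble in a dilute recipe, and crop demand should dwarf anything held in biofilm. Phosphorus could precipitate with calcium or iron, but pH 5.8 discourages calcium phosphate and DTPA holds iron well there. Subtracting two similar numbers could magnify analytical error, though 28 days of growth on a dilute feed should give ample depletion. I am comfortable with those three.

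Manganese has much less margin. At 0.15 mg/L, ten liters per plant would supply only 1.5 mg, and a head might contain around half a milligram. A stray loss of one or two tenths of a milligram would use up my tolerance.

Oxidation by air alone is far too slow at this pH to matter. Microbes can catalyze it, however, and four weeks of aeration with root exudates gives them an opportunity. EDTA is incomplete protection, because it holds manganese relatively weakly and competing metals can displace it. Any oxide deposited on walls, air stones or roots would be missing from the final solution and credited to the lettuce. All six tanks could share that bias and still agree beautifully.

I don't know that this will happen, but the solution data could not reveal it, and the direct evidence would have gone to the kitchen. Washing down the tanks would still miss deposits on roots.

I will keep the solution balance for potassium, magnesium and phosphorus, and take manganese from tissue. That means holding back three whole plants per tank, cleaning their roots with a brief, mild reducing rinse, then drying, weighing and digesting them for ICP, with the starting content of a few transplants subtracted. The other heads can go to the kitchen. I am confident about the three major nutrients, and fairly confident that this change will bring manganese within 20%.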